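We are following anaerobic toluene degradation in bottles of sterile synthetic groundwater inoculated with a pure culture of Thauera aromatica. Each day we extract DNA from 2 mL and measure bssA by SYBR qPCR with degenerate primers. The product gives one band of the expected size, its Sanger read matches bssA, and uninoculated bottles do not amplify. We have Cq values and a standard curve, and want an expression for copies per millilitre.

The DNA in these bottles comes from a single organism, and that determines what the fluorescence means. SYBR responds to any double-stranded product, so:

signal = target signal + off-target signal.

In aquifer DNA, degenerate primers encounter thousands of genomes. The second term can then be large, made up of similar-sized products that are each too rare to show in a Sanger trace. Such counts need deep sequencing and comparison with uncontaminated samples. One genome offers no comparable crowd of templates, so the band, read and negative controls justify dropping that term here.

The usual derivation follows. With efficiency E, N starting copies become N(1 + E)^c after c cycles. Fluorescence crosses the threshold at a fixed amount of product, so taking logarithms gives Cq = b + m log10(N), where the standards supply intercept b and slope m. Therefore:

N = 10^((Cq − b)/m).

Scaling to the sampled volume gives:

copies per mL = N × (elution volume / template volume) / 2 mL.

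Report these as bssA copies, subject to ordinary extraction losses.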